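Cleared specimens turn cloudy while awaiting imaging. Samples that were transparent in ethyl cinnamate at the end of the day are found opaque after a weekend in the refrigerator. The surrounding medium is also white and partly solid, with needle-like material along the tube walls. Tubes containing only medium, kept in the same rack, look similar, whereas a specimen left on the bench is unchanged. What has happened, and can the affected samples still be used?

The ethyl cinnamate has frozen. It melts at about 6 to 8 °C, so it crystallises in a refrigerator, which explains the needles, the white medium-only tubes and the unchanged bench specimen. Your samples are very likely still usable.

- Let the tubes warm to room temperature, closed and in the dark, so that condensation stays out. A 25 to 30 °C water bath speeds this up.
- Avoid shaking the tubes or handling specimens until everything has melted, because crystals can tear delicate tissue.
- Transfer to fresh ethyl cinnamate and allow several hours or overnight, as the interior may clear more slowly.

If a specimen stays hazy once the medium is clear, it has probably picked up water. Give it two or three changes of anhydrous ethanol, or your original dehydrating solvent, for a few hours each, then clear it again. Keep this brief if you rely on fluorescent proteins.

Antibody labelling generally tolerates freezing, but check one thawed specimen against the bench sample for cracks, torn membranes or bubbles before measuring fine structure, and note which ones froze.

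From now on, store cleared samples at room temperature in the dark, in well-filled, tightly capped glass or polypropylene tubes. Label the rack "do not refrigerate" so that nobody helpfully puts it away.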